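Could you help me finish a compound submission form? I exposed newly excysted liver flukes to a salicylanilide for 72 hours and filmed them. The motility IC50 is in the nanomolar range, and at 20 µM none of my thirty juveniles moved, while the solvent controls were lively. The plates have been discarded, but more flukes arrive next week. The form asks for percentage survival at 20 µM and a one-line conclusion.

It is natural to enter 0%, especially so far above the IC50, but your films cannot support that. Salicylanilides can leave juveniles completely still yet alive for days, even at roughly a thousandfold that value.

Write "Survival: not determined; 0 of 30 moving at 72 hours." Conclude, "The compound inhibits motility, and viability staining is needed to assess killing." Do not borrow a survival figure from related compounds, as the evidence is too sparse.

Next week, repeat the exposure with solvent controls and a killing control, such as 40 µM triclabendazole for 72 hours on a susceptible strain. After filming, rinse the flukes three times with phosphate-buffered saline at 37°C. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, keep them dark at 37°C for 20 minutes, and photograph both channels.

Provided the solvent controls are green and the killed controls red, enter 100 × green-only flukes / all flukes examined, noting ambiguous ones separately. Use "flukicidal" only if red-only staining confirms death.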